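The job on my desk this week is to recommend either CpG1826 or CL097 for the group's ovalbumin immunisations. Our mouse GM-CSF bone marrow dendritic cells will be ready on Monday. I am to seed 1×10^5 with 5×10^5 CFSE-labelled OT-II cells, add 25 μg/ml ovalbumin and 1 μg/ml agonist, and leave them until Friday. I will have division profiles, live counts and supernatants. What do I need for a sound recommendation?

I need more than this plate. Left in the culture, either agonist will all but abolish division in response to ovalbumin protein. I could end up rejecting CpG even though it boosts expansion in mice.

So each condition gets four versions: solvent, L-NMMA at 40 μM, indomethacin at 10 μM, and the two combined. Ovalbumin alone needs all four too, since the drugs increase its response and I must compare like with like. I will assay the supernatants for nitrite and prostaglandin E2.

I expect the combination to rescue best. It is tempting to conclude that nitric oxide and prostaglandin each suppress when the other is blocked. That is likely, but the L-NMMA could simply be underdosed. Before dropping indomethacin, I would want good rescue from an inducible nitric oxide synthase inhibitor titrated to background nitrite, with prostaglandin still high and antigen-only division intact.

Friday's report will show every arm, but rescue may favour the weaker adjuvant. I will book OT-II recipient mice, immunise without inhibitors, and base my recommendation on day-eleven OT-II counts in the spleen.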